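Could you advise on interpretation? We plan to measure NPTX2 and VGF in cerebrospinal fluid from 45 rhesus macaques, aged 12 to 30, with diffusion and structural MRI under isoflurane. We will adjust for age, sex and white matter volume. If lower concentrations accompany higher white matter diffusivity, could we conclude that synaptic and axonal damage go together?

Your animals may differ in a background trait that enters both readings. Whenever that happens, individuals rich in the trait seem to have more of whatever the readings supposedly measure. In vision experiments, for example, one sorting rule can outscore another because it groups the hardest-to-see items together, probably letting observers use seeing nothing as a clue.

Here I would suspect ventricle size. In older people, large ventricles may both dilute proteins and raise apparent diffusivity by mixing fluid into white matter voxels. If macaques are similar, you could get your predicted slope without the proposed biology.

So you couldn't conclude that yet, and adjusting for white matter volume doesn't settle it. Measure ventricular and intracranial volumes, regress the first on the second, and add the standardised residual to your model. Do this separately for each protein and region in the same animals, giving both coefficients with confidence intervals. A stable coefficient supports an association independent of ventricular size. If it shrinks substantially, report that you cannot separate it from enlargement, which may itself reflect real degeneration.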